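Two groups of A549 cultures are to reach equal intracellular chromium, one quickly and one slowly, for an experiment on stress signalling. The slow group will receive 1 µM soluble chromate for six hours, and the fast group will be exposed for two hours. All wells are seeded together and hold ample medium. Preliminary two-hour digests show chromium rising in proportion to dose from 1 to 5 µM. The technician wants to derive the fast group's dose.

Most people would keep concentration multiplied by time equal, and that is the right starting point here. Projecting early uptake forward becomes unreliable over weeks of exposure with repeated passaging, when the burden can settle below its first-day value. These exposures finish within six hours, at a shared density and without any passage, so the ordinary accumulation model applies.

Chromate enters cells and is trapped as Cr(III). For medium concentration D, uptake coefficient a and growth rate k, the background-corrected intracellular concentration follows dC/dt = aD − kC.

Six hours is short compared with a doubling time of about a day, so the dilution term is small and C is approximately aDt. Equal burdens then require a × D × 2 h = a × 1 µM × 6 h. The coefficient cancels, leaving D = 3 µM. Including growth would change this by less than a tenth.

That dose lies within the range already found to be proportional. The technician should use 3 µM and confirm the match in the routine digests, dividing chromium amount by cell number times mean cell volume.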